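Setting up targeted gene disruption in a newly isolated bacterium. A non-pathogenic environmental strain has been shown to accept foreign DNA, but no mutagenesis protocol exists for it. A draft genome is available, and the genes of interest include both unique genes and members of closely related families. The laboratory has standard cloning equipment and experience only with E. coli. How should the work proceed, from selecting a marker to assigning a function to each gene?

Begin with allelic exchange using a suicide plasmid, and establish it on one unique gene with an easy phenotype, such as motility or an amino acid requirement.

First, plate about 100 million cells on a dilution series of kanamycin, gentamicin, chloramphenicol and, for Gram-positives, erythromycin. Choose a drug that leaves no background, and confirm that its marker works in the isolate. Test sucrose tolerance too if sacB will be the counterselection.

Clone roughly 1 kb from each side of the target into a vector that cannot replicate in the host, designing an in-frame deletion to spare downstream genes. Deliver it by the method already shown to work, select integrants, then counterselect and screen 20 to 50 colonies. If integrants are scarce, suspect restriction and try conjugation or unmethylated DNA. If only wild type returns, the gene may be essential, and CRISPR interference is the better tool.

Close the genome with long reads before tackling families, because drafts often collapse similar copies. Place homology arms in unique sequence, and delete members singly and then in combination to expose redundancy.

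Verify each mutant with primers outside the arms and confirm that no intact copy remains. Assign a function when independent mutants share a phenotype and restoring the gene reverses it, ideally with biochemical support.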